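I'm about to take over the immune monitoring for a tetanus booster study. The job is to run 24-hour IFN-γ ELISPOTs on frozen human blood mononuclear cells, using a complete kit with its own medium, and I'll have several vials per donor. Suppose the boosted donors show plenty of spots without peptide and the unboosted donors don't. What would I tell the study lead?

I'd be tempted to say that the booster left their cells activated. But mouse splenocytes can show high background in just one immunized group that depends on the kit medium. That hasn't been established for human cells, yet it gives me reason to test before trusting my clean controls.

I'll split cells from noisy and quiet donors between kit medium and serum-free base RPMI, each with and without peptide, for 24 hours. If only RPMI removes the stray spots and recall holds up, I'll tell the lead that they depend on the medium and assay all donors in RPMI.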